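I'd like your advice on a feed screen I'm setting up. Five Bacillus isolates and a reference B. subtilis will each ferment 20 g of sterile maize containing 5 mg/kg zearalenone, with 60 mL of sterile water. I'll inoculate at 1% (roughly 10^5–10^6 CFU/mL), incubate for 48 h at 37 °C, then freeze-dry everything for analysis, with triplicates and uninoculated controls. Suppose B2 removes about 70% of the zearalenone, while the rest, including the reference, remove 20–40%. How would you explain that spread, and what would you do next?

Each flask holds 100 µg of zearalenone, so B2 removes about 70 µg against 20–40 µg for the others. Binding to cells is an obvious candidate, but you are freeze-drying everything. Reversibly bound toxin stays in the sample and should largely return on solvent extraction. Recovery would have to fall by about half in B2 alone to explain its lead, which is unlikely and easily checked by spiking fermented material.

B2 might also simply grow better in the mash. Small inoculum differences should fade over 48 hours, since tenfold is only about three doublings, but differences in starch use and oxygen tolerance could contribute. That would still be a real advantage under your conditions.

The more important limit is what disappearance means. Some Bacillus strains phosphorylate zearalenone, producing a conjugate that escapes the parent assay and may be cleaved in the gut. Reduction to α-zearalenol would actually increase estrogenicity. Neither undermines the ranking, but either would change B2's usefulness.

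I would read the spread as a real strain difference, most likely greater enzymatic transformation by B2, and take it forward. Express results as total toxin per flask, since fermentation consumes dry matter. Run a time course with viable counts, and compare live cells, heat-killed cells, supernatant and lysate to locate the activity. Then identify the products by LC-MS, see whether phosphatase treatment restores zearalenone, and measure residual estrogenicity before calling it detoxification. Confirm B2's identity and feed safety before scaling up.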